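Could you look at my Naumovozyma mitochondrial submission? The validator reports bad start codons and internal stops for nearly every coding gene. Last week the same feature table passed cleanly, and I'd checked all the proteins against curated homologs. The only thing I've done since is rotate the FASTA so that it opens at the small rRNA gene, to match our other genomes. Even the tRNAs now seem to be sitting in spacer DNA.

Almost certainly, your feature table still has the old coordinates. Rotating the FASTA moved every gene, which explains both the broken proteins and the displaced tRNAs. I haven't seen the files, but you can confirm it by finding one tRNA's original sequence in the new FASTA and comparing its position with the table.

To fix it, let L be the genome length and P the old position that is now base 1. Each coordinate x at or after P becomes x - P + 1, and each one before P becomes x - P + 1 + L. Apply this to every interval, including individual exons, and keep the start and end columns in their existing order, since that encodes the strand. Alternatively, load last week's annotated record into Geneious or SnapGene and reset the origin there, which moves the features with the sequence.

Any feature crossing the new origin needs two intervals, and any that was split only by the old origin should be merged. Keep the topology circular and the genetic code at 3, then revalidate and check that the proteins are identical to last week's.

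If errors remain, look for an off-by-one shift, a changed sequence length or reverse complementing by the rotation tool. If time is short, last week's files are fine to submit, because the starting point is only a convention.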